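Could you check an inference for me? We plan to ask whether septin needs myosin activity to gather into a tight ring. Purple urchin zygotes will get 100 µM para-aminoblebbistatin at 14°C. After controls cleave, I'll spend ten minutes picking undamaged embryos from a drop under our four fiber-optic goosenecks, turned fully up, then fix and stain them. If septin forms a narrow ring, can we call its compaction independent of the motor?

Your inference needs the motor to be inhibited right up to fixation, and just before that comes a handling step with a large dose of light. Light used merely to see a specimen can also alter a compound in it. If inhibition lapses then, the fixative preserves a recovery, even though nobody removed the inhibitor.

In your plan, ten minutes of picking gives myosin an opportunity to resume work. It could draw the septin band into a ring, and you would credit a motor-independent process with something the motor did.

So that result wouldn't support the claim. Despite this drug's reputation for photostability, 5–7 minutes under lamps like yours can restart constriction in these embryos, sometimes through to full division. The light seems to inactivate the drug, although warming hasn't been ruled out. The response is quick, probably because myosin, actin, septin and anillin are already waiting at the equator.

Move the picking to after fixation. Hold the treated culture under foil, take your timing from a separate solvent control, and fix in dim light. Stain for myosin alongside septin: arrested embryos should show a broad band of myosin clusters, whereas released ones should show it concentrated in a furrow. Judge septin's dependence on the motor only in the embryos kept dark.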